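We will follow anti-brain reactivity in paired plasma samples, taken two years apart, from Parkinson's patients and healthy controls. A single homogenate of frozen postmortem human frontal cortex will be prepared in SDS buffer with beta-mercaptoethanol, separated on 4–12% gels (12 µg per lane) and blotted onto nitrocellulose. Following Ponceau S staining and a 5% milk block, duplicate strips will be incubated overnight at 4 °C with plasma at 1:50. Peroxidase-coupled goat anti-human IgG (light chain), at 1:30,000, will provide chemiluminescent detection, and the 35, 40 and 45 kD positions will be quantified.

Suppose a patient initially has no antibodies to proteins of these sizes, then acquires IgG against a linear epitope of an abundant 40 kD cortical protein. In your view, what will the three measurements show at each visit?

Postmortem cortex contains residual blood, so the homogenate will carry some donor IgG that an anti-human secondary can bind without any help from the patient's plasma. Whether this matters depends on where that IgG runs. SDS and beta-mercaptoethanol separate it into heavy chains of about 50 kD and light chains of about 25 kD. This secondary recognizes light chains, so the donor band should appear near 25 kD, well resolved from the 35–45 kD region on a 4–12% gel. Because every strip uses the same homogenate, it will also be the same at both visits. It will not affect these three measurements.

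The newly acquired antibody is well suited to the assay. A linear epitope survives denaturation and reduction, and an abundant protein will supply plenty of target in 12 µg of homogenate. Overnight incubation with plasma at 1:50 should give ample binding, and the secondary will detect the bound IgG through its light chains. The gel can resolve a 40 kD band from the positions 5 kD to either side.

At the first visit, all three positions should therefore be at or near background. Two years later, both duplicate strips should show a clear new band at 40 kD, while the 35 and 45 kD measurements remain at background.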